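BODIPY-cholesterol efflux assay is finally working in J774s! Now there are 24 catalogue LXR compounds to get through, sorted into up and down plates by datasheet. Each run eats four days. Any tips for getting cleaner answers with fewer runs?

I'd drop the up and down sorting and mix the compounds across plates, each with its own controls. Otherwise plate differences look like compound effects, and datasheets can give the wrong direction. Close analogues favour different coregulators, so BE1218, labelled an inverse agonist, can partially activate an ABCA1 reporter that its relatives GSK2033 and SR9238 suppress. That may not hold in J774s, so let your own cells assign the groups.

1. Screen all 24 at two concentrations, roughly 3 and 30 times the reported cellular EC50 or IC50, staying at or below 10 µM. Duplicates fit on two 96-well plates with controls.
2. Run that set both alone and against a submaximal agonist, say 100 to 300 nM GW3965. Basal ABCA1 is low in J774s, so inhibitors need something to suppress. That makes four plates in one run. Anything that lowers stimulated efflux but raises it alone is probably a partial agonist.
3. Include matched DMSO, 1 µM T0901317, GW3965 alone and no-acceptor wells on each plate.
4. Use apoA-I, around 10 to 20 µg/mL, for an ABCA1 readout, and leave out cAMP, which induces ABCA1 independently of LXR.
5. Calculate efflux as medium fluorescence over medium plus lysate, subtracting no-acceptor efflux. Check the cells before lysis, since toxicity can masquerade as efflux, and read compounds in medium alone for fluorescence.

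Repeat on a fresh passage, starting a day or two later so the runs overlap, with positions shuffled. Then spend a third run on full curves for the best five or six. If four plates is too many, triage first by overnight Abca1 qPCR.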